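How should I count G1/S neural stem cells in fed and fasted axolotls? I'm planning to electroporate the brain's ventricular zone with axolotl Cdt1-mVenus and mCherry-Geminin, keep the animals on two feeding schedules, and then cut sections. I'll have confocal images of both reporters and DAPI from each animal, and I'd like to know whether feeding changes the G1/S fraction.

Most people would start by counting two-color nuclei, but in culture this reporter also shows both colors from G2/M through mitosis, inflating that count. Brain is unconfirmed and labs' results are mixed, so check your DAPI images. If early mitoses are mCherry-only and double-positives have near-G1 DNA, count as usual. If early mitoses are double-positive or some double-positives have doubled DNA, first try an EdU pulse spanning G2 plus M, making sure mitoses label in both groups. Treat labeled double-positives as probable G2/M, and compare feeding schedules using the unlabeled ones as G1/S.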